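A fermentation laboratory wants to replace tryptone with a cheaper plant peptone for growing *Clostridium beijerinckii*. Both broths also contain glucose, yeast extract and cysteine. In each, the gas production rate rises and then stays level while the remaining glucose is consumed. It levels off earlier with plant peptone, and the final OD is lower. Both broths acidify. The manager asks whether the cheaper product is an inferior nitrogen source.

**Why can the final ODs not settle the manager's question?**

A level rate with glucose remaining means that something besides carbon restricts both cultures. Peptones supply trace metals as well as nitrogen, so the ranking could reflect iron content. Iron-starved cells can finish their sugar while making little biomass, and falling pH does not prove that acid stopped them.

**What should the laboratory do next?**

It should inoculate both broths from one preculture with 0, 5, 10 and 20 µM added iron(II), the highest dose being 5.6 mg/L iron(II) sulfate heptahydrate. It should then track gas rate, glucose and OD. A plateau that arrives later as the dose rises points to iron. If nothing changes, other nutrients should be tested singly, followed by pH and product inhibition, which are also plausible in this species.

**When is the comparison fair?**

It is fair when both broths have enough iron that adding more changes nothing, ideally with rates rising until glucose runs out. The necessary dose is uncertain for this organism and these lots, and more sugar should require more iron. Biomass and batch time should then be measured again.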